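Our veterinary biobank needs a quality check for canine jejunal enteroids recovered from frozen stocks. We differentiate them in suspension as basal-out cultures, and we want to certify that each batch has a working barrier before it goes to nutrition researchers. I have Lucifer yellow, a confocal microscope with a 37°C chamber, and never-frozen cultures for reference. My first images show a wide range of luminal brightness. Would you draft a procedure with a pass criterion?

The standard test passes enteroids that keep the dye out, and it could make you discard your best batches. Differentiated basal-out enteroids can secrete Lucifer yellow into the lumen, probably through BCRP, where sound junctions trap it. Support comes from limited human work, and other groups' findings vary, so establish what your dog cultures do first.

1. Verify orientation by staining actin or ZO-1. Record small, round, thin-walled enteroids separately, as they may have immature barriers.
2. Run a time course on the reference cultures with 100 µM dye at 37°C. Look for lumens rising above the bath, and note when they plateau. Include a sample with Ko143 to test BCRP's involvement. If reference lumens stay dark and fill only after EDTA, use ordinary exclusion scoring.
3. If they accumulate dye, preload each batch for the time you found. Thirty minutes is a reasonable starting point.
4. Image about 40 enteroids repeatedly for 90 minutes in calcium-containing medium. Compute R = luminal intensity / adjacent bath intensity. Retention is R(t)/R(0), with zero marking the end of loading, and it should stay near one.
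5. Add EDTA in excess of the medium's divalent cations, wait 30 minutes, and image the same enteroids. Their signal should drop steeply toward the bath level.
6. Choose a retention cutoff that separates untreated from EDTA-treated references. Pass an enteroid only if it loads, retains and then releases the dye. Flag those that never load as unresolved, because weak transport and leakage can look alike.
7. In a second loaded well, wash away the bath dye and follow background-subtracted luminal intensity as a fraction of its starting value. This can expose a modest leak that pumping would otherwise offset.

Report the passing and unresolved fractions for each batch, and base your acceptance limit on the range in your never-frozen cultures.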